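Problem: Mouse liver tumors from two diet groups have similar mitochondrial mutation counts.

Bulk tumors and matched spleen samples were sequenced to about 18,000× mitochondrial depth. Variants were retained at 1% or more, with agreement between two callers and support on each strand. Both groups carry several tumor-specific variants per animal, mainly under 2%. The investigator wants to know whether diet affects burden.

The usual approach is to compare all filtered calls, but systematic errors can pass these filters at any depth and swamp a real difference. Plot strand-specific substitution spectra for 1–2%, 2–3%, 3–5% and above 5%. Rising T>G or weakening strand bias toward the cutoff suggests inflated counts. Compare diets using only calls above 5%, unless each added bin resembles that top group. Leave abnormal bins unresolved, since some calls may be real. This default has limited support, drawn from human tumors, so check it against your mouse spectra.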